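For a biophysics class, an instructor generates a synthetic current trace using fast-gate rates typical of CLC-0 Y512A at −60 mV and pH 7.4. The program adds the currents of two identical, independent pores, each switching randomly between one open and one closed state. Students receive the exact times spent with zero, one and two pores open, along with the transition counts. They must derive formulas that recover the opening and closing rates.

Zero-current time reflects fast gating alone whenever nothing else can shut the pores. Real Y512A channels violate this through frequent slow-gate closures, so zero-current events beyond about five fast closed-time constants must be excluded. This program contains no shared gate, so every event counts.

Two pores are available to open during the zero-level time T₀, and one during T₁. Expected openings therefore equal α(2T₀ + T₁), giving the opening rate α = openings/(2T₀ + T₁). By symmetry, the closing rate is β = closings/(2T₂ + T₁). Apply both to the entire trace.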